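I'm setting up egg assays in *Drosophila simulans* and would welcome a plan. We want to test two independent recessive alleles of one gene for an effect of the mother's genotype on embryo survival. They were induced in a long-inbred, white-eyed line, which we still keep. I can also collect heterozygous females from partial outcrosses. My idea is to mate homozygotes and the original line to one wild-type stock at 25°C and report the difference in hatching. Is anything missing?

Subtracting mutant hatching from parental hatching is standard, but it assumes a healthy parent. In *D. melanogaster*, one *bw; st* screen parent hatches roughly half its eggs, against more than four-fifths for partly outcrossed balancer heterozygotes. Its eggs likely fail no later than the first division. Your line may also hatch poorly.

Include your heterozygotes as a second control. Count 300 to 400 eggs per genotype across several collections, scoring at 48 hours.

Should the parent trail the heterozygotes, DAPI-stain at least 150 eggs per cross at both 50 and 90 minutes, with a sperm tail marker. Through cycle 8, the cycle is about 1 + log2(nuclei); afterward, use peripheral nuclei. Analyze all eggs, then remove those short of completing cycle 1 from every group and check whether the controls converge. Present both versions and the fractions removed. This sacrifices effects up to cycle 1 and leaves the mutation's contribution to hatching loss unmeasured.

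Pursue transgenic rescue if both alleles remain behind matching controls, and otherwise try further outcrossing. If both controls hatch well at the outset, report your planned difference.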